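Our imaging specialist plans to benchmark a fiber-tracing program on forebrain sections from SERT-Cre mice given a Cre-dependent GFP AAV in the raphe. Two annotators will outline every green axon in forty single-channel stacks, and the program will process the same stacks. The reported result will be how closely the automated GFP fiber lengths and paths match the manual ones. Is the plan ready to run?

GFP in an axon shows that its neuron expresses the reporter, without establishing which transmitter it uses. Cre-dependent vectors can express without Cre, and raphe injections with mostly serotonergic cell bodies still give some axons that lack serotonergic staining. That matters when someone wants to call a projection serotonergic, in which case each terminal field needs a SERT or serotonin co-stain.

Here the result is agreement between a program and people looking at the same green fibers. Every visible GFP axon is a valid test object. One labeled through leak should be traced just as faithfully as one from a serotonin neuron, and neither changes the meaning of the score. Indeed, removing marker-negative fibers from the manual reference would penalize the program for finding axons that are really there.

The benchmark needs neither a second marker nor Cre-negative animals. Have the annotators outline every GFP axon without seeing the automated output, and run the comparison as proposed.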